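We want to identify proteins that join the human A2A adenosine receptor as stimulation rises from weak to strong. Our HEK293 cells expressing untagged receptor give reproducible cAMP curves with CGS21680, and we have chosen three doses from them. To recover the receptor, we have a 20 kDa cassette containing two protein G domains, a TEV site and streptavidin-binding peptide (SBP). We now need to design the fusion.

Start with what each measurement requires. Antagonist binding needs a folded pocket, whereas cAMP production also needs coupling to Gs on the cytoplasmic face. A cytoplasmic tag can therefore spare binding while weakening signalling.

For a simple curve, response = Emax × dose/(dose + EC50). On the A2A C-terminus, expect this cassette to raise EC50 about twentyfold with normal antagonist affinity, probably by hindering Gs. Assuming an unchanged maximum, a formerly half-maximal dose then gives 1/21 of that maximum, although a saturating dose looks normal. Your chosen doses would lose their meaning.

It follows that the cassette belongs outside the cell, however roomy the long tail seems. The short N-terminus accepts it with wild-type cAMP responses, despite lacking a signal peptide. Join the start codon, both protein G domains, TEV site, SBP and full-length receptor with its native stop.

Because spare receptors also lower EC50, compare about three stable clones with untagged lines of similar Bmax, measured by antagonist saturation binding. From full curves, require EC50(tagged)/EC50(untagged) near one and comparable maxima. Beyond human A2A in HEK293 cells, this placement needs confirming.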